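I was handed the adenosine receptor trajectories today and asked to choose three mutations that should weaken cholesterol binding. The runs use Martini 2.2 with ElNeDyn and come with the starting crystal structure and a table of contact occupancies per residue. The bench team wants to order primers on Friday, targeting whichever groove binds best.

My choices depend on that ranking, and a steady backbone cannot validate it. A core-facing side chain could have rotated into the membrane, blocking cholesterol or giving it a false contact. I will first plot each bulky groove residue's tip-to-core distance against its value in the bead-mapped crystal structure. If one stays outward while structures and atomistic runs keep it inward, I will restore it, restrain that distance through equilibration and production, and rank the grooves again. Residues that also move atomistically stay free. The primers can wait for that.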